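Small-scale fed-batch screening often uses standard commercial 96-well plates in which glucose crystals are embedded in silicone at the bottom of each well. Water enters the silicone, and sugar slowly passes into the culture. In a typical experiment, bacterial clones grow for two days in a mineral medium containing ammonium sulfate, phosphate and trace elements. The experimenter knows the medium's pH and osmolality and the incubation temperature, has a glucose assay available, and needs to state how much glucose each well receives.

Measure release in the complete medium, with its nitrogen source and without cells. A buffer matched for osmolality, pH and temperature seems adequate, but if it lacks ammonium it overestimates this feed about twofold. Ammonium roughly halves measurable glucose delivery from the standard matrix, with the effect levelling off above about 20 mM. Ammonia may react with concentrated glucose inside the silicone, although this is unproven.

1. Incubate the filled plate under culture conditions.
2. Assay three separate wells per time point across the run, weighing to correct for evaporation.
3. Fit m = v × t + m0, where m is glucose mass, v is rate, t is time and m0 is the initial burst. Exclude the saturating region above about 13 mg per well.
4. In cultures, confirm limitation by near-zero residual glucose and a low oxygen transfer plateau after the batch phase.

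Repeat the calibration whenever the plate type or medium changes. One reformulated high-release silicone barely responds to ammonium, pH or osmolality, so halving is no universal correction.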